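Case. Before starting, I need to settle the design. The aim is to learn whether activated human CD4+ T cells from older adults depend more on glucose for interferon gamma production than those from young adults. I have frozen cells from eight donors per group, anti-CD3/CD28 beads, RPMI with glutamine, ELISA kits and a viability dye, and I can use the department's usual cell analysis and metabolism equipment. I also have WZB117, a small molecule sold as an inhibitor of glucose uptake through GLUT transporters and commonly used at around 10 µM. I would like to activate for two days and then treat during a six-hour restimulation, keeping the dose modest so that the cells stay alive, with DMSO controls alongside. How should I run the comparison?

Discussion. Suppose WZB117 cuts interferon gamma more in the older donors. Greater glucose dependence would explain that, but what else would? Their cells might die more readily, which your viability dye would reveal. They might secrete different amounts to begin with, which comparison with each donor's own control handles.

The harder alternative is that the same dose does different things to the two groups. Standard RPMI contains about 11 mM glucose, and activated T cells strongly increase their transporters. If older cells have less spare transport capacity, a partial block could leave them short while young cells still get enough, even with identical glucose requirements. Equal responses would be just as ambiguous, because a dose chosen to spare viability might barely restrict either group. Neither DMSO nor the customary use of 10 µM settles this.

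Measuring glycolysis under the drug would show whether it worked, but would not exclude an off-target effect on cytokine production. Since your question concerns glucose itself, controlling its supply is more direct, and needs only inexpensive medium and serum. From general knowledge of these cells, I expect most to survive six hours without glucose when glutamine is present.

Cell composition could still mimic the result. Older adults usually have proportionally more memory cells, which make most of the early interferon gamma. That would limit a claim about ageing within a subset, but your comparison of total CD4+ cells would stand.

I would therefore leave out WZB117 and buy glucose-free RPMI and dialysed serum, since ordinary serum brings glucose back. Activate for two days as planned, with both ages in each batch. Wash in glucose-free medium, then restimulate equal numbers of live cells for six hours with 0, 0.5, 2 or 11 mM glucose and constant glutamine. Read the ELISA and viability, express secretion relative to each donor's 11 mM wells, and compare the curves with donors as the replicates. Eight per group may miss a small difference, but I am fairly confident that this titration is your most interpretable design.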